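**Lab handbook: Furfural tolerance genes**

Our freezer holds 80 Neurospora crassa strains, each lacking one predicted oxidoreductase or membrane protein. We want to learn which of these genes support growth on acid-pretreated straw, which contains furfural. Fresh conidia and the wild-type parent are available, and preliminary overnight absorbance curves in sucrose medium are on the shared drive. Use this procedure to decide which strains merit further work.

**Never eliminate a strain on absorbance alone.** A deletion can resemble wild type in wells and still be clearly sensitive on agar.

1. Calibrate wild type in each format at 0, 15, 30 and 60 mM furfural. Choose a moderate and a strong dose, because a defect may show at just one.

2. Hold the carbon source constant, since it alters tolerance. Recheck eventual hits on straw.

3. Spot all 80 strains on agar with and without furfural. Use equal inocula, three independent replicates and concurrent wild type so that comparisons are fair.

4. Measure radii over several days. Be patient, because even wild type can sit still for nearly two days at 60 mM. Log the delay and fit extension only afterward, so that a late start is not mistaken for slow growth.

5. Compute S = (mutant treated rate / mutant untreated rate) / (wild-type treated rate / wild-type untreated rate). This corrects for generally weak growth, and S below one indicates sensitivity.

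6. Run parallel microplates at two million conidia per milliliter, reading every 15 minutes for about 20 hours. Remove background by subtracting matched blanks and initial absorbance.

7. Report lag delay (treated minus untreated time to detectable growth) and inhibition (1 − treated/untreated final absorbance). Avoid area under the curve, which merges two traits that can change independently.

8. Base cutoffs on the scatter among wild-type replicates, which shows the assay's noise. Advance anything reproducibly sensitive on any measure. Retire a strain only when both formats show nothing.

9. Complement each hit in the format that exposed it, to tie the defect to the gene. Count germinated conidia at four and six hours to detect early effects. Try constitutive expression too, as it may raise tolerance.

The evidence for disagreement between formats is narrow, its cause is unsettled, and agar may miss things too. Record both outcomes for every strain so that we learn how often they differ here.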